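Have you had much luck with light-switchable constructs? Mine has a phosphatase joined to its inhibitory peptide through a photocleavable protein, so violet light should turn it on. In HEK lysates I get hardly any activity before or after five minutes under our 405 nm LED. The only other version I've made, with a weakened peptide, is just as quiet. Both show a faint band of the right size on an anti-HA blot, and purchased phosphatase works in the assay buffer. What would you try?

I don't have bench experience of my own, but my bet is that there is too little active phosphatase in your lysate. Both bands are faint, so I'd check that before adjusting the light. The quiet weakened version can't settle this, because tethering may keep even a weak peptide concentrated enough to inhibit fully.

Make a peptide-free version and a catalytically dead control, and meanwhile spike purchased phosphatase into untransfected lysate. If the spike loses activity, the lysate is interfering. Leave out phosphatase inhibitors and phosphate buffer, add about 1 mM fresh DTT, and, for a metal-dependent enzyme, omit EDTA and supply its metal.

If the spike works, concentrate your constructs on anti-HA beads from five to ten times more lysate, wash, and assay on the beads with a sensitive substrate such as DiFMUP. If even the peptide-free version is silent, improve expression or change the fusion terminus, comparing against unfused phosphatase.

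If that version is active, illuminate the original for 0, 1, 5, 15 and 30 minutes, cooled and close to the LED, and blot for cleavage. No cleavage suggests too little light or an immature chromophore, so measure the LED output and allow 48 hours of expression. Cleavage without activity suggests the fragments or peptide remain bound, so dilute and wait 15 to 30 minutes before assaying, then weaken the peptide further if needed. For a matched always-on control, scramble the peptide and check that this construct is as active as the peptide-free version.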